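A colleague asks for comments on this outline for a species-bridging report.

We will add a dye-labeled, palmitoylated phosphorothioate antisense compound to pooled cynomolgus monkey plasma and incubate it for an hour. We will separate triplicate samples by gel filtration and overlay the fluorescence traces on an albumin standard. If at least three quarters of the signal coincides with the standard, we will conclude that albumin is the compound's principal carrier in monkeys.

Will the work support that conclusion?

It will support the conclusion that the recovered complex is albumin-sized, but it cannot identify the protein. A conjugate of this kind elutes mainly at 60–80 kDa in human and mouse plasma, and can stay there in mouse plasma that lacks albumin. Histidine-rich glycoprotein (HRG) and transferrin are possible carriers. For monkeys, that makes mistaken identity a risk to check, and replicates will not resolve it.

The essential addition is selective depletion with add-back. Confirm that albumin is completely removed, then run depleted and intact plasma side by side, with free-probe and unconjugated controls. If the signal moves to lipoproteins or free probe, and restoring albumin reverses the move, albumin is indicated as the main carrier. If a peak distinct from free probe stays at 60–80 kDa, other carriers can produce it, although albumin may still contribute in intact plasma.

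In that event, rank the monkey proteins by binding-site concentration divided by Kd, and deplete and restore the leading candidates. Until one is identified, write "60–80 kDa complex" in the report.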